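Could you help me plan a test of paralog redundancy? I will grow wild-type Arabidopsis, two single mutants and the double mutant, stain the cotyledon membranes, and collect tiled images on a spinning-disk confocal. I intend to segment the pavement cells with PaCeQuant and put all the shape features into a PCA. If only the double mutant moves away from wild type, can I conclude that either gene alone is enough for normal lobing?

Remeasure any mutant that clusters with wild type, using cells you select and trace independently of the software. On such images PaCeQuant often returns smaller, less lobed cells than semi-manual tracing does, and a mutant with extra lobing by tracing can share the wild-type cluster in the PCA. Your conclusion depends on both single mutants being normal, which that plot cannot establish.

Have someone code the filenames. Rule a line between opposite corners of each field and trace every in-focus cell it touches. Aim for two or three biological replicates, each with at least 60 cells from seven or more plants per genotype, including wild type.

Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). The last two generally fall as lobing increases. Compare each measure with wild type on its own, treating plants as replicates. Keep traced and automated values apart, since no fixed multiplier converts between them.

Decide beforehand what size of change would matter, and claim full redundancy only if the confidence intervals for both single mutants exclude it.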